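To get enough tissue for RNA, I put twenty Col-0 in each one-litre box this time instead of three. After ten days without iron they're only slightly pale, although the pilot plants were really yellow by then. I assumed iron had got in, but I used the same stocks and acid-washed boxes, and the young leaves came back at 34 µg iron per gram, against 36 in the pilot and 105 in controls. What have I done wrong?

Probably your only mistake was changing the planting density. At 34 against 36 µg per gram, the leaves are as low in iron as the pilot's, so contamination is unlikely. Yellowing also depends on other conditions that crowding changes:

- Each plant had 50 ml of solution instead of about 330, so my first suspect is a smaller share of manganese and zinc. Iron-starved roots make more of the transporter IRT1, which also imports these metals, and their build-up appears to cause part of the yellowing. Keep both at full strength and give each plant more volume. Low phosphate can soften chlorosis too.
- Overlapping rosettes shade each other and grow more slowly, which keeps them greener. Long petioles and raised leaves would point to this, and the fix is wider spacing.
- Twenty root systems shift the pH faster, which can alter how usable their remaining iron is. If it has drifted, buffer with about 2.5 mM MES at pH 5.7.

Look at manganese, zinc and phosphorus if your leaf report includes them, expecting the first two to be lower than in the pilot. Check phosphate and pH in the used solution against fresh.

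I'd go back to three per box and run more boxes, treating each as one replicate, with controls at the same density. An RNA prep needs only 50 to 100 mg of fresh tissue, so three pooled plants will often do. If space is tight, trial six per box with renewal every two days, but check young-leaf chlorophyll, since renewal may not make up for volume. Keep this batch separate from the pilot, because crowding will have altered gene expression too.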